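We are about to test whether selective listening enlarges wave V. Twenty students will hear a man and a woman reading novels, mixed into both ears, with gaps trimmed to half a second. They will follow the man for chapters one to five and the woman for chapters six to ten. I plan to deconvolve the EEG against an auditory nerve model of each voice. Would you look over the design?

Make two changes. First, present every passage once attended and once ignored, counterbalancing order. Balancing voices is insufficient because chapters from one reader can evoke different responses.

Second, zero the EEG during long pauses. Half-second gaps still evoke attention-dependent cortical offset and onset responses, which deconvolution spreads into a slow shift across zero lag. Equal brainstem peaks then look unequal.

After causal 30–2000 Hz filtering, epoching and drift correction, locate silences exceeding 490 ms in each voice's own file. Set the EEG to zero wherever either voice has one, preserving timing, and deconvolve both regressors against this same masked recording. Note the fraction zeroed, since heavy masking can shrink responses.

The shift's size is not well established, so plot long negative lags with and without masking. Compare the 4–9 ms maxima only when the baselines agree. Finally, verify attention through an enhanced cortical negativity near 100 ms, and use a Bayes factor to judge any null result.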